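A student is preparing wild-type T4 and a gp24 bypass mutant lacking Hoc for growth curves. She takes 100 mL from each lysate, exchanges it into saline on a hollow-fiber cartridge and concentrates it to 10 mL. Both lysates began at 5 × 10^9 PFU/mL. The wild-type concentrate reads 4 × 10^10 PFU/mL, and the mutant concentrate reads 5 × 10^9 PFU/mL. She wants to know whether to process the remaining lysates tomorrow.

A quick reading would say that the mutant survived because its titer held steady, and would miss the loss of most of its infectious particles.

**1. How much did she recover?**

Recovery = (output titer × output volume)/(input titer × input volume). The mutant went from 5 × 10^11 to 5 × 10^10 total PFU, so she recovered 10%, against 80% for wild type. T4 lacking both gp24 and Hoc can be retained by a membrane yet inactivated during filtration. Neither normal electron micrographs nor Hoc's small role in heat and pH tolerance rules this out.

**2. How should she prepare the remaining mutant?**

She should default to size exclusion. She equilibrates Sepharose 4B in the final buffer, runs it by gravity and collects the void-volume peak, splitting large volumes across runs. Because this dilutes the phage, she first calculates the titer her growth curves require. If she needs more, she can grow a richer lysate or test precipitation or gentle centrifugal concentration on an aliquot, since neither is known to be safe. She keeps the stock cool and near neutral pH.

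**3. What would justify returning to the cartridge?**

She needs a pilot beside wild type, with most of the lysate reserved. It must match the intended pressure, flow and pump passes, and include an unpumped aliquot held equally long in the final buffer. She titers that aliquot, the input, exchanged material, concentrate, permeate and a system rinse in replicate on the same day, calculating recovery at each stage.

Phage in the permeate indicates leakage, phage in the rinse indicates holdup, and decline without pumping implicates buffer or temperature. Any remaining mutant-specific loss suggests mechanical damage, although the mechanism is unproven and no safe pressure is known. She scales up only if repeated pilots supply enough infectious phage, and she retiters before use.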